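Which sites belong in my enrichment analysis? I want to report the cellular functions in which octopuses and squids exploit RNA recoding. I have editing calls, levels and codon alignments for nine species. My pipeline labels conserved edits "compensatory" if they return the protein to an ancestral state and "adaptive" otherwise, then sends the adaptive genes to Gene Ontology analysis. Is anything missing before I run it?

Those labels won't support your conclusion. An ancestral residue was acceptable once, which fits beneficial editing as well as compensation, and a novel residue might now be better encoded as G. Keep both groups and establish whether the set shows adaptation at all.

Work path by path, leaving the tested descendant out of conservation filters and ancestral editing calls. Tally ancestral nonsynonymous and synonymous sites, calling them N and S above 10% editing, and Nw and Sw below 5%. Taking weak sites as the A-preferring baseline, a world without useful editability has at least NG = N − S × Nw/Sw sites preferring G. It should deliver at least NG × RS + (N − NG) × RN changes to G, with RS and RN the synonymous and nonsynonymous background rates. Simulate that total with sampling error and ask whether yours is unusually low.

If so, run enrichment on "shared, strongly recoded genes", because the test cannot say which are adaptive. Groups disagree on whether such sites really avoid G, and the reason is unsettled. Rerun with different taxa, then with a different rule for ancestral editing.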